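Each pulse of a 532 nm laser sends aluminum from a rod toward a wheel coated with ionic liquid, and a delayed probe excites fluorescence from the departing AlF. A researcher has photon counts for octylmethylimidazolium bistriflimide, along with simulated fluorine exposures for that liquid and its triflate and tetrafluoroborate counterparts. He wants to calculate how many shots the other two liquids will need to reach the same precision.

Write the counts per shot as S = KEc, where K covers aluminum flux and detection, E is fluorine exposure, and c collects everything else, including penetration, reaction and AlF survival. At identical settings K cancels, leaving the ratio to the reference as r = (E/E₀)(c/c₀).

Predicting from exposure sets c/c₀ to one. Yet this factor can outweigh exposure entirely. Triflate yields roughly a tenth as much as bistriflimide despite sharing its trifluoromethyl groups, while poorly exposed tetrafluoroborate roughly equals bistriflimide. Because the simulation does not supply c, r must be measured for each anion.

After N shots, the signal is NS. Signal shot noise is √(NS), so signal-to-noise is √(NS), and matching the reference requires N = N₀/r. With a dominant background of B counts per shot, signal-to-noise is NS/√(NB), giving N = N₀/r². Triflate therefore needs roughly ten or a hundred times the shots, and tetrafluoroborate needs little change.

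These ratios have support from only one apparatus. Check them by alternating each liquid with the reference at the same high fluence and integrating over delay, excluding late wall-scattered AlF.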